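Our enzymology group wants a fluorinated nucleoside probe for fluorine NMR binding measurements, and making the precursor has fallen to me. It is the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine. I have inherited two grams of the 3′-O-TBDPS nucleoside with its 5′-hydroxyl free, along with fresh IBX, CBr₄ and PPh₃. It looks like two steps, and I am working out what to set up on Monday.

Oxidation will have to wait. With this uracil unprotected, the sequence tends to end in unproductive polar material, perhaps because the base attacks the aldehyde. I need an N3 benzoyl, so I will first mask the alcohol as its dimethoxytrityl ether to prevent esterification. Then I will stir it with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature, work up and detritylate. Once NMR confirms the NH is absent, I can pilot IBX followed by CBr₄/PPh₃, expecting about half to become olefin.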